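A clinical chemist would naturally assume that harder centrifugation gives cleaner plasma. For the lipid sphingosine 1-phosphate, that holds only partway. Moderate spins remove the platelets that inflate its reading, but long, hard ones nudge it up again, possibly because squeezed red cells leak their own supply.

My other reading concerned peptide coatings that guide enamel regrowth. A very concentrated mineral bath can bury coated and bare teeth alike in disordered crystals, probably through spontaneous precipitation, while slower artificial saliva allows orderly repair. In both cases, extra force seems to recruit an unwanted process.

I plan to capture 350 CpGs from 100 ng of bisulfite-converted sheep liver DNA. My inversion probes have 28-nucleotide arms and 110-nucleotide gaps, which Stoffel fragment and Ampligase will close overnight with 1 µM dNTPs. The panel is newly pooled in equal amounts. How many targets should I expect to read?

My nucleotide level corresponds to the hard spin or rich bath, and empty or chimeric circles to the unwanted process, though no mechanism is shared. I suspect I would read few targets and wrongly blame my probe design.

With converted human DNA, more dNTP can give fewer inserts, despite what Km implies. The reason is unproven, labs' results are mixed, and sheep may differ. I will start at 5–50 nM for 16 hours at 50 °C, sequence that beside 500 nM and my original mix, and choose by insert fraction and coverage. Even then, I will count on only about half the panel.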